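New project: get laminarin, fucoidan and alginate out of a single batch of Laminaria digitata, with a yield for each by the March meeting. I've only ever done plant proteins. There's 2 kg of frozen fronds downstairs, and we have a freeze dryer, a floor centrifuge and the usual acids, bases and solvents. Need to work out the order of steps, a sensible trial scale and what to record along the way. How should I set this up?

Extract laminarin and fucoidan together in dilute acid, then take alginate from the leftover solids. Freeze-dry the fronds without thawing, since drip carries off laminarin, then mill and mix them. Expect roughly 300 g. Try 20 g first, allowing a week, then run triplicates.

Wash the powder twice in 80% ethanol to remove mannitol and pigments. Extract twice in 400 mL of 0.03 M HCl at 60 °C for an hour, spin, and keep the solids. Neutralise the pooled liquid, add calcium chloride to 1%, chill overnight and spin. This removes stray alginate, but the pellet may be mostly salts, fucoidan and other material, so weigh it separately and leave it out of your alginate yield.

Concentrate the liquid and separate it by ultrafiltration at about 30 kDa, which retains most fucoidan and passes laminarin. Dialyse both, using 1 kDa tubing for laminarin, and freeze-dry. Anion exchange is cleaner if you have columns from your protein work, as fucoidan binds and laminarin flows through.

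Stir the solids in 1 L of 2% sodium carbonate at 50 °C for three hours. Dilute until pourable, spin, precipitate with two volumes of ethanol, wash in 70% ethanol and dry.

Record harvest date, wet and dry masses, volumes, pH, times and temperatures, and keep every fraction. Report yields as crude percentages of starting dry weight. Alginate can escape the calcium step and inflate the fucoidan figure, so if possible have each fraction analysed for fucose (fucoidan), glucose (laminarin), and mannuronic and guluronic acids (alginate). Expect about 20 to 35% alginate and a few percent fucoidan. Laminarin can be nearly absent in spring fronds, so a low yield needn't mean failure.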